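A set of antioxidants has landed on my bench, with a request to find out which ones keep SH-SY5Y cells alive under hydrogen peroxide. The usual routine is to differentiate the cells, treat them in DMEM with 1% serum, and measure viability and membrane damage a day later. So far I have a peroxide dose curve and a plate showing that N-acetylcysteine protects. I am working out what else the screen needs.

The biggest choice left is what the cells sit in. Following the routine could give me convincing blanks for compounds that would protect in Neurobasal without any head start. My N-acetylcysteine plate offers no reassurance, as that compound is effective in both settings.

So I'll split the cultures a day early between the usual DMEM and phenol red-free Neurobasal-A, the latter with antibiotics, 0.4% antioxidant-free B27 and no serum. My existing dose curve won't transfer, because cells in Neurobasal tend to be more vulnerable. I need a second curve and doses giving equal damage.

After checking toxicity in both arms, I'll apply finely stepped concentrations together with peroxide for 24 hours and read WST-1 and LDH. A compound-by-medium interaction test will tell me whether rescue really differs.

The effect is documented for only one compound, carnosic acid, and nobody knows its cause. Running that at 5 µM will show whether it holds in my hands. Anything tested only in DMEM stays undecided until it has had its turn in Neurobasal.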